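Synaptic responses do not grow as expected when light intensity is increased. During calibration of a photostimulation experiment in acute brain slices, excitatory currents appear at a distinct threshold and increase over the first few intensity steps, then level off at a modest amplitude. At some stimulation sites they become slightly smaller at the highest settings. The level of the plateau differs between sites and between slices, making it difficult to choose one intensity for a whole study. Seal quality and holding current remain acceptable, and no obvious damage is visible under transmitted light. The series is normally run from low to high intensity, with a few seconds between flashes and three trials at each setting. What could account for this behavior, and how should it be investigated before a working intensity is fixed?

The plateau most likely reflects normal saturation: once all reachable connected neurons fire, extra light adds little, and their number varies between sites. The decline suggests synaptic depression or desensitization, since the brightest flashes always come last, or presynaptic depolarization block. With one-photon uncaging in cortex, parvalbumin interneurons may also cap the response by firing first and suppressing source neurons.

1. Randomize intensities, wait 30 seconds between flashes and interleave a reference flash. If the decline disappears, it was cumulative. If the reference drifts, check series resistance.
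2. Record source neurons cell-attached. Spike counts should plateau with saturation and fall with block or inhibition. If they fall or stay low, check these cells for early IPSCs.
3. Measure power at the specimen to exclude source saturation.
4. Hold at the chloride reversal potential so inhibitory currents cannot mask excitation. This cannot recover input from suppressed source neurons.

Choose the lowest intensity giving reliable, spatially confined presynaptic spiking, usually near the start of the plateau, and recheck it in each experimental group.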